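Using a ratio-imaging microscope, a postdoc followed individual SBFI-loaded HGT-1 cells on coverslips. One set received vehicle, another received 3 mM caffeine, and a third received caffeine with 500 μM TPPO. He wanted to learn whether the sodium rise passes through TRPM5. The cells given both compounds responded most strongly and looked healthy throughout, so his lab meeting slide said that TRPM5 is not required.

These images cannot exclude TRPM5. In this line, 500 μM TPPO lifts the SBFI signal about as far as 3 mM caffeine does, and together they give about twice the rise, even though most of the caffeine response depends on TRPM5. Healthy cells are no safeguard. Changing drugs brings other trouble, because nicotine lowers resting sodium and the TRPM4 blocker 9-phenanthrol overlaps SBFI's spectrum.

He should knock down TRPM5 and TRPM4 separately, include mock and non-targeting controls, and verify silencing by qPCR. Each group then needs vehicle and caffeine coverslips, imaged for 30 minutes in at least four independent experiments. After averaging the cells' 340/380 ratios within each coverslip, he should calculate the response as R(caffeine)/R(vehicle) − 1 and inhibition as 1 − response(knockdown)/response(control). A reproducible loss supports involvement.

TPPO's effect is established only at this high dose in this line. He can image lower doses alone to look for one that leaves the ratio steady, but knockdown should decide what the slide says.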